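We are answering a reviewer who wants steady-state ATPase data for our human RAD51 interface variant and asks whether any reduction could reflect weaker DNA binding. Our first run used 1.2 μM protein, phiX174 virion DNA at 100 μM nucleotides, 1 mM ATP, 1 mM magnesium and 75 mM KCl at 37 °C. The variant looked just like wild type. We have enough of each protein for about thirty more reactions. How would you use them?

Bring the DNA down to 3.6 μM nucleotides, giving three per RAD51 monomer. You are above eighty now, and wild type loses activity past its optimum, potentially enough to conceal a variant with just over half its turnover.

Spend 24 reactions per protein on triplicates at ratios of 0, 1, 2, 3, 4, 6, 10 and 30, then show the reviewer both curves. Confirm where wild type peaks and compare rates there. A smaller peak at that ratio weighs against weakened binding. A rightward shift warrants checking concentrations and testing binding directly.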